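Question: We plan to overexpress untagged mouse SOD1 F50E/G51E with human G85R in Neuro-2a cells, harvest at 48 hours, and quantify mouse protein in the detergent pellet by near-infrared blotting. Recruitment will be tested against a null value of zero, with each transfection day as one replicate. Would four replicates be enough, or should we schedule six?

Best answer: Your null assumes that a subunit cut off from its normal partner gives no signal unaided. If the engineering itself makes it insoluble, replication only measures that bias more precisely, and you could get highly significant "recruitment" with no contribution from G85R.

In HEK293FT cells, both mouse and human F50E/G51E pellet alone about as much as the ALS mutant A4V by 48 hours, despite the purified human monomer's almost normal fold. The cause is uncertain, and human fluorescent fusions look deceptively soluble. I would suspect similar pelleting in Neuro-2a, though it needs checking.

Before choosing a sample size, fractionate cells expressing only the monomer, with wild-type and A4V standards, and compare pellet-to-supernatant ratios. If the monomer is well above wild type, budget for cultures with and without G85R at 24 and 48 hours, and base your replicate number on the variability of those paired differences.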